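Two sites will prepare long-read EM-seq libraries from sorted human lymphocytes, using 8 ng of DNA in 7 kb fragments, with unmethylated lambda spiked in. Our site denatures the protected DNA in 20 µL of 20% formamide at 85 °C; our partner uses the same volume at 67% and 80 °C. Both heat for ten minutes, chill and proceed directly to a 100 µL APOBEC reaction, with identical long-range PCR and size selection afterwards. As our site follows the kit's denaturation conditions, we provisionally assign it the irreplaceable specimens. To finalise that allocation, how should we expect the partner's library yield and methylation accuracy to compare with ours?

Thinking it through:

Does following the kit make your site safer? Not necessarily. Its conditions were designed for short fragments. Here a template must stay intact over 7 kb, and 8 ng leaves little to spare.

Is the partner's cooler step too weak? Formamide lowers the melting temperature by roughly 0.6 °C per percent. Your conditions therefore act like about 97 °C without formamide, and theirs like about 120 °C. Theirs is the stronger denaturation. That matters for long molecules, where one unmelted GC-rich stretch lets the strands zip back together on chilling. APOBEC needs single strands, so those molecules would read as falsely methylated.

What about damage? Depurination and strand breakage slow as the actual temperature falls. One lesion can stop a long PCR product. The partner should therefore keep at least as many amplifiable templates, and probably more. Identical PCR and size selection would not erase that advantage.

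Could carryover undo it? The deamination reaction contains about 13% formamide at their site and 4% at yours. This is my main doubt. Some slowing is plausible, but there is very little substrate and the incubation is long. Residual formamide also discourages reannealing and hairpins. I think a large loss of conversion is the less likely outcome.

Could a good yield mislead me? Yes, because poorly converted DNA can amplify well. The lambda spike would reveal general enzyme inhibition. It could miss local failures in GC-rich human DNA, but lymphocytes have little non-CpG methylation, so runs of retained non-CpG cytosines would expose those.

On balance, I expect the partner to get higher library yield with comparable methylation accuracy. My confidence is moderate, and kit compliance alone does not justify your allocation. I would plan to send the irreplaceable specimens to the partner, releasing them once one split, expendable sample confirms the yield and shows equally good conversion in lambda and human non-CpG sites.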